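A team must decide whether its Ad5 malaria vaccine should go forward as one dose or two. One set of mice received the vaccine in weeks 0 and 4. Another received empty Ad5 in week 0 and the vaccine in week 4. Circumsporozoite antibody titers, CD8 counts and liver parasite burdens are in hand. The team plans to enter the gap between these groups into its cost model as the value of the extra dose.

**Does that gap belong in the model?**

No. Earlier Ad5 usually weakens or abolishes mouse antibody and CD8 responses to Ad5-encoded antigens, so the gap probably overvalues the extra dose.

**What should replace it?**

Repeat with a buffer-then-vaccine arm. Enter the two-dose result minus that arm's result, using mean logs for titers.

**Could a standard discount substitute for this?**

No. Laboratories disagree, and antibodies occasionally rise, as with fiber-displayed epitopes. Check empty-first minus buffer-first yourself, with separate confidence intervals for antibodies, CD8 cells and parasite burden.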